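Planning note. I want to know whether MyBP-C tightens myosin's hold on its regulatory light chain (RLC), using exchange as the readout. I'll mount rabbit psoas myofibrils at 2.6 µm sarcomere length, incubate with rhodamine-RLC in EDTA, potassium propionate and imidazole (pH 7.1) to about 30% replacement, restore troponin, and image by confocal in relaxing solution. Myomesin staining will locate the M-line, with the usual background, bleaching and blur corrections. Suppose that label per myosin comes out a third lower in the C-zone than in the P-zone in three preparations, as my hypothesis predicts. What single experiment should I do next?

Before building on that deficit, I need to know what else could make the C-zone dim. Saturation of exchange seems unlikely at 30% replacement, and it would shrink a regional difference anyway. Poor access is also unconvincing, since a protein as small as RLC should cross a myofibril quickly compared with the incubation. Ordered heads could alter rhodamine's excitation by a polarized laser, although probe mobility and the differing angles of the two heads should soften that effect.

What troubles me more is the state of myosin while the label goes in. I image in relaxing solution, but my exchange buffer has no ATP, so heads that can reach actin will be in rigor. At 2.6 µm, the Z-line is 1.3 µm from the M-line, and psoas thin filaments are about 1.1 µm long. Their tips therefore lie roughly 0.2 µm from the M-line, almost exactly where the P-zone gives way to the C-zone. I would be comparing mostly free heads with actin-bound heads. If attachment slows RLC exchange, I get my predicted result without any contribution from MyBP-C, and all three preparations would agree.

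Removing MyBP-C is tempting, but extraction could disturb the filament and would leave those boundaries aligned. Changing length separates them directly. Shortening would put both zones in rigor, which might mask real protection by pulling heads away from the backbone. Stretching to 3.4 µm puts the tips about 0.6 µm out, beyond the C-zone's outer edge near 0.5 µm. Both zones are then free, while the distal D-zone stays overlapped.

I will repeat the exchange at 3.4 µm, locating the thin-filament tips with phalloidin afterwards. If the drop in labelling moves outward with the tips, actin attachment explains it. If it stays over the C-zone, MyBP-C becomes a much stronger candidate. I am confident that the original geometry is ambiguous, though I cannot yet say whether rigor slows exchange enough to account for a third.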